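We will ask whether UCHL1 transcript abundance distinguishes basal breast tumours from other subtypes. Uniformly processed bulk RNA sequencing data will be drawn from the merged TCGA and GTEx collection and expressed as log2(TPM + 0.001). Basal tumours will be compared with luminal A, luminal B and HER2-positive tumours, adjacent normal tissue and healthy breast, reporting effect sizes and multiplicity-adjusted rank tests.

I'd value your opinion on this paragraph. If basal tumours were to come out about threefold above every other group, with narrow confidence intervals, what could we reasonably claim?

The paragraph asks a descriptive question, so the issue is whether anything could create a threefold difference, about 1.6 log2 units, that does not belong to the tumour samples themselves.

One candidate is cell composition. Bulk RNA includes fibroblasts, nerves, vessels and immune cells, and basal tumours often contain more lymphocytes. Suppose, as a rough illustration, that such cells supplied half the UCHL1 signal in other tumours. Their contribution would have to rise fivefold to triple the total. Most infiltrating leukocytes express little UCHL1, and basal tumours are not characteristically richer in nerves or stroma, so expression in the cancer cells is the likelier explanation. Even a stromal source would leave the measured difference between tissues valid, although it would change the biological interpretation.

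A second candidate is the difference between collections. Uniform processing cannot remove differences between post-mortem GTEx tissue and surgical TCGA specimens, so that particular fold change deserves some caution. However, the subtype and adjacent-normal comparisons lie within TCGA, and a difference between collections cannot explain why basal tumours exceed those groups too.

The design is therefore sound, and the result would support the claim that UCHL1 transcript abundance is about threefold higher in basal breast tumours than in the other subtypes and non-tumour breast tissue in these datasets. If calculated from mean log values, the effect should be described as an approximate ratio of geometric means. Narrow intervals establish the group difference precisely, but individual tumours may still overlap considerably, so a claim about classifying patients would need discrimination measures and independent validation. Protein abundance, cellular source and a causal role would be questions for follow-up work.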